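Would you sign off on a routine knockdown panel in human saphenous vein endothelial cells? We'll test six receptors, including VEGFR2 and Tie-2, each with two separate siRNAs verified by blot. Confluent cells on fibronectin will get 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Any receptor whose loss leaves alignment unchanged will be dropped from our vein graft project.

Off-target silencing is the usual objection, and two separate siRNAs per receptor deal reasonably with it.

My hesitation is over eliminating candidates for good after testing them in one setting. A list of essential parts can change with the background, so some negatives may belong only to that setting. Your whole panel shares a basal medium, and VEGFR2 is the candidate I'd most fear losing wrongly.

In umbilical vein cells, its knockdown blunts alignment and elongation in M199, regardless of growth supplements, but blunts neither in EBM-2 with 2% serum, where the receptor is nevertheless phosphorylated. Tie-2 is required in both, so a Tie-2 hit wouldn't validate your negatives. The cause is unknown, and for saphenous cells this is only a suspicion.

To settle it, first run control, VEGFR2 and Tie-2 knockdowns in both bases, matching donor, 2% serum and shear. Switch media four hours before flow, and test whether the knockdown effect differs between them. Then run the panel, retesting any negative in both media before you drop it.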